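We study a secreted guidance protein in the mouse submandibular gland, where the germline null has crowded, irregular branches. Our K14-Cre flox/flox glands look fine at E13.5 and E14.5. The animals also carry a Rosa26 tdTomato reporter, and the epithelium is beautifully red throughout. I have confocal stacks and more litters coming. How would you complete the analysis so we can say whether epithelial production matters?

Your evidence of deletion comes from Rosa26, which is a different locus from the one you care about. A cell can turn red while retaining your gene, and such cells could provide protein to the whole bud.

Sort epithelium from the coming litters at both stages and measure loss of the floxed exon by qPCR. Allele loss can overstate cell loss: at 80% deletion, 20–40% of cells still have a functional copy. If deletion is partial, consider flox/null embryos.

Also set up a second epithelial driver with Cre-only controls, and check where else it is active. A later line can show defects that an established early line misses. This has not held in every lab, so compare their deletion efficiencies yourself. Score angles and normalized spacing in branches formed after each driver starts, and give the proportion of embryos affected.

For now, say that you detected no branching defect in K14-Cre flox/flox glands at these stages and cannot exclude an epithelial requirement. A claim of dispensability must wait for timely, near-complete loss, ideally with both drivers agreeing.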